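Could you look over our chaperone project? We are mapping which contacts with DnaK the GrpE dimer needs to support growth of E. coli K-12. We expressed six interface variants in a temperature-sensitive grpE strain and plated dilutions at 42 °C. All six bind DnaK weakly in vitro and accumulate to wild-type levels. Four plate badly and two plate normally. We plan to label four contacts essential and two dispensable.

Both labels are premature, because heating the strain does not necessarily remove its own GrpE. If that protein still occupies DnaK, a weak binder can be shut out although it would work adequately alone. Wild type competes well, so its rescue gives no warning, and neither do matched protein levels. Since GrpE is a dimer, the opposite error is possible too: a variant may work when paired with a resident subunit yet be unable to support life itself.

The decisive experiment is to plate cells that lack the resident protein.

1. Build a chromosomal grpE deletion covered by wild-type grpE on a counterselectable plasmid.
2. Introduce the exact constructs you used before, including both apparent successes, wild type and empty vector. Add a partly defective variant with normal DnaK binding if you have one. Its score should change little between hosts.
3. Select against the covering plasmid at 30 °C. Failure to yield survivors, when wild type yields plenty, indicates that a variant cannot support growth alone under those conditions.
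4. Verify loss of the covering protein in survivors by immunoblot, using a tag or size difference to tell the products apart.
5. Plate dilutions at both 30 °C and 42 °C, alongside the original strains. Without the hot plates, you could confuse relief from competition with relief from heat.
6. Repeat any cellular activity assays in the new strains, since those would share the bias.
7. Compare the hosts at 42 °C. If only weak binders improve, suspect competition and see whether restoring the temperature-sensitive allele impairs them again. Persistent failure is the variant's own, while a new failure suggests that resident GrpE had been helping.

Reports on other proteins point in both directions, and neither effect is guaranteed for GrpE. Assign your labels after checking each variant this way.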